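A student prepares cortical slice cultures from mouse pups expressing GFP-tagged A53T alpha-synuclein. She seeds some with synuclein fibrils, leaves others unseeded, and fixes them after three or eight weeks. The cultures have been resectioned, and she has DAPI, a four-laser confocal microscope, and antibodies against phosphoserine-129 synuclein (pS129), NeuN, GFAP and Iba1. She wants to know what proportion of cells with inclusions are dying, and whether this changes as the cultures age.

**1. Should an object need both GFP and pS129 to count as an inclusion?**

No. She should identify inclusions by GFP morphology and record pS129 later. In seeded mice of this kind, a few inclusions lack pS129, and they often lie beside pyknotic (shrunken, condensed) nuclei. Demanding both signals preferentially removes dying cells. If a fraction q of host cells is negative, with pyknosis rates a in negatives and b in positives, the full rate is qa + (1 − q)b. Double labeling returns only b. This association is unexplained and may differ in slices, so she must measure all three terms.

**2. How should she make the count?**

She images DAPI at 405 nm, GFP at 488 nm, one cell marker at 561 nm and pS129 at 640 nm, alternating NeuN, GFAP and Iba1 between neighboring sections. Unseeded slices provide size and brightness cutoffs that exclude diffuse somatic GFP and presynaptic puncta.

With pS129 hidden, she chooses fields and marks bright, compact or flame-shaped deposits, round or otherwise. She matches somatic deposits to nuclei in three dimensions, then scores pyknosis, pS129 and identity independently, retaining unlabeled cells. For each donor and age, she divides pyknotic hosts by all hosts and breaks this down by pS129 status and cell type.

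Finally, she checks her calls, especially the negatives. Anti-GFP in another channel excludes autofluorescence, ubiquitin staining supports aggregation, and TUNEL supports death.

**3. Would a lower fraction at eight weeks mean that inclusions had become harmless?**

It would not. In the living cortex, neurons may last only about a week after forming an inclusion, while astrocytes can persist for months and come to hold most inclusions. Such survivors dilute the pooled fraction. She should see whether her slices shift toward GFAP-positive hosts, and compare the ages within each cell type.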